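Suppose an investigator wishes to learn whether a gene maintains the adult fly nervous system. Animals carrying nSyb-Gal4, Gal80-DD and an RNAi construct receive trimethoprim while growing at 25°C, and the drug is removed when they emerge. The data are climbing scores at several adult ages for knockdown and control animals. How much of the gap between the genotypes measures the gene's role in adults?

As a simple model, write the gap at adult age t as G(t) = D + A(t), where D comes from developmental knockdown and A(t) from adult knockdown. Equating G with A assumes that D is negligible.

D grows with residual Gal4 activity, R = g × (1 − f), where g is unrepressed output and f is the fraction blocked. Trimethoprim raises f by stabilizing Gal80-DD, but at 25°C over half the activity can remain. Cooling probably lowers g enough for the available Gal80 to block a larger share, shrinking both factors.

It follows that animals should develop on 1 mM trimethoprim at 18°C, then move at eclosion to plain food at 25°C to restore activity.

Because induction takes time, A(1) should be small, so G(1) estimates D and should be near zero. Subtracting a large G(1) is no cure, since damaged neurons may also decline faster.

Eclosion and reporter detection have thresholds that harmful RNAi can fall below. Therefore, also score the knockdown's cellular phenotype in larvae and new adults. Evidence across lines is sparse, so check each one and never assume R is zero.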